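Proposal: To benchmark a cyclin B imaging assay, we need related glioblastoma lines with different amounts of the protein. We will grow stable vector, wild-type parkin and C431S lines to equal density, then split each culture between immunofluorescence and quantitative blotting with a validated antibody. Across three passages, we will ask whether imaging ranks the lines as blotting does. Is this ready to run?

Review: The panel includes a mutant usually described as lacking just one activity. Such descriptions are often incomplete, because one part of a protein can support several jobs, and their combined loss is then blamed on the advertised defect. Indeed, C431S impairs parkin's repression of cyclin mRNA as well as its ligase activity. Anyone treating restored cyclin B as proof of degradation would be misled.

Repression may well be lost in these cells too. It causes an error, though, only when the difference is assigned to a mechanism, and this proposal asks whether two measurements of abundance agree. Both methods detect cyclin B whether it accumulates through faster synthesis or slower removal, and the blot supplies the reference ranking.

Proceed with the three lines, and compare imaging with blotting within each passage.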